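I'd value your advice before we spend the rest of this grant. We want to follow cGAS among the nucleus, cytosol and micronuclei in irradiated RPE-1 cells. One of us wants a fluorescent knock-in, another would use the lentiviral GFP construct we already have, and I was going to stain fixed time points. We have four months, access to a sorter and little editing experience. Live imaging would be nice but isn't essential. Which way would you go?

I'd stain fixed time points. That measures endogenous cGAS, whereas a first knock-in could consume all four months and overexpression can distort localisation.

- Blot your RPE-1 cells first, alongside a positive control, because cGAS is often very low or undetectable in this line. Validate the staining by knockdown.
- Try 0 and 10 Gy, fixing at 6, 24, 48 and 72 hours, since micronuclei require mitosis.
- Costain with DAPI and lamin B1, then score nuclear and cytosolic intensity and the fraction of cGAS-positive micronuclei across three experiments.

If endogenous cGAS is undetectable, or you later want movies, use your lentivirus and sort for the dimmest usable cells. A knock-in would be just as faint as the endogenous protein, so it wouldn't solve low expression.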